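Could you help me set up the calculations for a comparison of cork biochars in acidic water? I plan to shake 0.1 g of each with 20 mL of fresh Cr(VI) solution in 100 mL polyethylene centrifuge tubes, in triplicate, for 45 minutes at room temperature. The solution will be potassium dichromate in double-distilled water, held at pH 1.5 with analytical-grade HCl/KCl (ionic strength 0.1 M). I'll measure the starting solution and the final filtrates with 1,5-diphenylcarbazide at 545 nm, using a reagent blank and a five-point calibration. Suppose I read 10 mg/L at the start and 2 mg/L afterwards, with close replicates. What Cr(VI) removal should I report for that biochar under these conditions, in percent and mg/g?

Diphenylcarbazide reacts with Cr(VI) in acid to give a violet complex, so the difference between your starting solution and filtrate measures how much dissolved Cr(VI) has disappeared. Crediting that difference to the biochar assumes that the solution would otherwise be stable.

Acidic Cr(VI) is an oxidant, so could it disappear by itself in HCl/KCl? It would need a reducing agent. At pH 1.5 its reduction potential is roughly 1.1 V, well below the roughly 1.4 V needed to oxidise this dilute chloride. Double-distilled water and analytical-grade reagents contain far too little reducing material to consume 8 mg/L, and polyethylene is effectively inert over 45 minutes at room temperature. The loss can therefore be attributed to the biochar.

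Percentage removal is 100 × (C₀ − Cₜ)/C₀, which gives 100 × (10 − 2)/10 = 80%.

Removal per gram is (C₀ − Cₜ) × V/m, which gives 8 mg/L × 0.020 L / 0.1 g = 1.6 mg/g.

Calculate both for each tube to obtain the mean and standard deviation. Report 80% Cr(VI) removal, or 1.6 mg/g, at pH 1.5, 10 mg/L initial Cr(VI), 5 g/L biochar and 45 minutes at room temperature. “Removal” is the right term, since it covers both adsorption and reduction by the char.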